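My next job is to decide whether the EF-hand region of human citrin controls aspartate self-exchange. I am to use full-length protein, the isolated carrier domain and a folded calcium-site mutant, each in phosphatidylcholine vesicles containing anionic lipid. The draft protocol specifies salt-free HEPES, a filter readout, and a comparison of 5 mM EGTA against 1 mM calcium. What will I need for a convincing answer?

I should put magnesium into both arms. As drafted, the EGTA arm can lose all exchange for want of cations, and calcium would revive even the bare carrier domain. Perhaps the vesicles become unstable, stick poorly to filters or repel aspartate. I needn't settle that, since my precautions are the same.

I'll include 3 mM MgCl₂ with 5 mM EGTA during reconstitution. Both assay arms get 20 mM HEPES, pH 7.4, 5 mM EGTA and around 1.5 mM free magnesium, although the true requirement isn't known. One also gets about 6 mM total calcium, for 1 mM free. Calcium displaces magnesium and protons from EGTA, so I must rematch free magnesium and pH.

All three proteins go through both arms. I need real activity from the carrier domain before trusting a flat response. Full activity in the site mutant would argue against magnesium simply occupying that site.

I expect full exchange without calcium. Unless a calcium boost survives extra magnesium and is absent from the active carrier domain, I will report no evidence of sensor regulation.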